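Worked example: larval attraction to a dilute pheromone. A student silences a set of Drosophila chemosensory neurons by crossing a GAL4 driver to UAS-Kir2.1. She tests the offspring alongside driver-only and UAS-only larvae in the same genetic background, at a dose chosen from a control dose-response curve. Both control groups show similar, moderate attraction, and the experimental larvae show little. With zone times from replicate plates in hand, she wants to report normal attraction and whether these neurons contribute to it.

Before adopting a control as normal, consider what it expresses. In tetanus toxin experiments, the customary control produces an inactive toxin in the targeted neurons. That protein can itself reduce attraction, so a separate non-expressing baseline is needed.

Here the silencer is the potassium channel Kir2.1, and each control lacks one half of the expression system. Neither has an inactive toxin driven in its neurons. The student can use her controls as they stand and proceed with the ordinary analysis.

She calculates (pheromone time − solvent time)/total time for each plate, then compares the three genotypes by one-way analysis of variance with Tukey confidence intervals. Plates are the replicates, since larvae sharing a plate are not independent.

She reports both control means, with their intervals, as normal attraction at this dose. Their moderate size can be taken at face value. If the Kir2.1 larvae fall clearly below both, she concludes that the targeted neurons contribute to attraction and gives those differences as the size of the deficit. No additional baseline cross is required.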